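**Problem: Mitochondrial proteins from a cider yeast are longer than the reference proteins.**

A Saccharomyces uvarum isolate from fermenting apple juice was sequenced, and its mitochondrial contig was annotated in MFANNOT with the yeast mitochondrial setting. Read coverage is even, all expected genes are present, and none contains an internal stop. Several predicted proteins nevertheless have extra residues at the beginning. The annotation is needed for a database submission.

**Fix:** Redefine the gene boundaries by rerunning MFANNOT with `-g 4`. Under code 3, the program can open a gene at an upstream AUA, a common triplet in AT-rich DNA with no established role in initiation here. The false extension stays in frame, so routine checks pass.

Next, splice the exons at the new coordinates and translate them separately with code 3. MFANNOT's code 4 proteins would have leucine for threonine at CUN and isoleucine for methionine at AUA. Realign to confirm that the overhangs are gone, and declare code 3 in the submission.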